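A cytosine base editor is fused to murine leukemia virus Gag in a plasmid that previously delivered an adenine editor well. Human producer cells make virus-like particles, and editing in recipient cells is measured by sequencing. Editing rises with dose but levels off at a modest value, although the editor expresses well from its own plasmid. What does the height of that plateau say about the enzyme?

Start from what a cell receives:

Editor delivered ≈ particles taken up × editor per particle.

Helper Gag-Pol forms particles without cargo, so poorly loaded particles could saturate uptake. The plateau would then reflect loading.

Loading depends on fusion supply. Because Gag and editor are translated as one protein, native Gag codons can restrict that supply however well the editor expresses alone. A fast adenine editor may tolerate the shortage.

It follows that you should try raising supply while holding the protein constant. Recode only the fusion's Gag with human-optimized codons, preserving its amino acids and leaving the helper unchanged. Produce both versions in parallel, and measure Cas9 and p30 capsid by ELISA. Assuming that 20% of p30 is particle-associated, with 1,800 copies per particle:

Particles ≈ 0.2 × p30 molecules / 1,800.

The editor-to-p30 ratio therefore tracks loading, which may roughly double. Run dose curves, then compare several sites at a matched dose. If cargo and editing rise together, supply was limiting. Evidence covers only AncBE4max, and why recoding helps is unknown.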